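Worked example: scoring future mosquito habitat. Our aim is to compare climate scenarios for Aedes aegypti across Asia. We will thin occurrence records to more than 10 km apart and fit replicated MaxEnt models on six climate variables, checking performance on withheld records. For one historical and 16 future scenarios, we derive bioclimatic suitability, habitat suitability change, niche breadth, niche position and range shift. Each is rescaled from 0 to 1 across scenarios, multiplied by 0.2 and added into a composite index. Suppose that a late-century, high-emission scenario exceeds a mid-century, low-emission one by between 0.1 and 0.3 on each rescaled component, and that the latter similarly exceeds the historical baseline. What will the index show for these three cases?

Your index is a weighted sum, so the gap between two scenarios is the weighted average of their five component gaps. It is fair to ask whether the arbitrary choice of 0.2 determines the order, especially as the suitability measures overlap and partly count the same information twice. For different weights to reverse a ranking, though, at least one component must favour the other scenario. Here all five point the same way in both comparisons. Any non-negative weights summing to one will preserve the order and leave each gap between 0.1 and 0.3.

The baseline does differ from the futures in more than its climate. It is the period used for fitting, and its change and shift measures are zero by definition before rescaling. The late-century projection is also the most likely to extend beyond the training climates, so model error needn't cancel between scenarios, and withheld historical records cannot test that. This affects how literally you can take the projected magnitudes, but any such error is already contained in the component gaps you have specified. It cannot change their sum. The rescaling is also shared: each component uses the same minimum and range for all 17 cases, so the minimum cancels on subtraction and the range cannot change the sign.

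The index will therefore put the late-century, high-emission scenario highest, the mid-century, low-emission scenario second and the historical baseline lowest. Each step will be between 0.1 and 0.3, and the late-century case will exceed the baseline by between 0.2 and 0.6. That ordering holds regardless of the equal weighting, and you can report it as a relative ranking of modelled suitability and distributional change.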